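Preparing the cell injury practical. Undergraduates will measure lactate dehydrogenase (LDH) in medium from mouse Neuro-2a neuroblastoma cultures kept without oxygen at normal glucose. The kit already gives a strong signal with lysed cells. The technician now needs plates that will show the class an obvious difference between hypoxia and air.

1. Keep 10% serum before and during exposure, deoxygenating the complete medium. Omitting serum to lower background can erase the damage, probably because resting cells use less ATP for translation.
2. Subtract cell-free medium readings to account for serum LDH.
3. Include 5 µg/mL cycloheximide wells, since slowing translation should protect.
4. Rehearse with and without serum, in air and hypoxia, for 24, 48 and 72 hours. Evidence from one human line may not transfer to mouse cells, and serum withdrawal increases hypoxic death in some non-neuronal cancers.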